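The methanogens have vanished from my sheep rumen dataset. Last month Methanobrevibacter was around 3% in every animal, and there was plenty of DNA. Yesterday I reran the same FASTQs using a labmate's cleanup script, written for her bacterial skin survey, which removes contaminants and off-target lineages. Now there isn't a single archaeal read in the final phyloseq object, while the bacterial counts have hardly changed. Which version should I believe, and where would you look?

Believe last month's version. Methanobrevibacter at around 3% is normal for sheep rumen, and contamination is an unlikely explanation with that much DNA. Losing every archaeal read while the bacteria stay put almost certainly means the script treats Archaea as off-target.

Search the script and any files it loads for subset_taxa, prune_taxa, Kingdom, Domain and Archaea. You'll probably find something like subset_taxa(ps, Kingdom == "Bacteria"), often beside the chloroplast and mitochondria filters. In your own copy, change it to subset_taxa(ps, Kingdom %in% c("Bacteria", "Archaea")), matching the labels in your taxonomy table.

If there's no such line, run table(tax_table(ps)[, 1], useNA = "ifany") on the initial object and after each filter to see where they disappear. If Archaea are missing from the start, look for last month's Methanobrevibacter sequences in the new ASV table. If they're present but unassigned or mislabelled, she is probably using a bacteria-only reference, so reclassify against full SILVA or GTDB. If they're absent, check her primer trimming and length window, since archaeal amplicons can differ in length from bacterial ones, notably in V3 to V4.

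Read the rest of her contaminant filtering before reusing it, too. A skin blacklist may remove real rumen organisms, and any contaminant calls should come from your own blanks. Also watch for conditions such as Family != "Mitochondria", because subset_taxa silently drops taxa with NA at that rank, and many rumen lineages are poorly classified. Writing is.na(Family) | Family != "Mitochondria" keeps them.

After the fix, Methanobrevibacter should return to about 3% in each animal, with no need to resequence. Have the script print read totals by domain after each step so that any similar loss shows up immediately.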